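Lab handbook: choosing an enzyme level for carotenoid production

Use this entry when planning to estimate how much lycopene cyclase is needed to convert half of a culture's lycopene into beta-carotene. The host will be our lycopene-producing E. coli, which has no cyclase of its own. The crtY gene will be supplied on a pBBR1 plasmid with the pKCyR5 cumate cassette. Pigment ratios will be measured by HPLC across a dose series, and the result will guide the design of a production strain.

The pKCyR5 repressor carries S110G and A171V, which raise basal expression and narrow the titration range. With a catalyst as the output, conversion could pass halfway before any cumate is added.

1. Restore Ser110 and Ala171 together, preserving P_CymRC and the codon-optimized repressor gene. This matters most, as it lowers the baseline and spreads out the response.
2. Compare GFP versions of both circuits in triplicate, blotting samples near background. Proceed with the revertant if it is tighter and sufficiently inducible.
3. Dose the crtY strain with 2.5 to 200 µM cumate in ethanol, and include an equal-volume ethanol control, so that solvent is constant.
4. Measure beta-carotene in uninduced cells against the host carrying an empty circuit. The revertant still leaks slightly, and a blank cyclase blot cannot exclude activity.
5. Calculate beta-carotene/(beta-carotene + lycopene) in moles at each dose. If it exceeds one half without inducer, try single-copy integration and remeasure, or switch systems, since dosing cannot lower it.
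6. Interpolate between the doses bracketing one half, and use the cyclase level at that dose as the design target.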